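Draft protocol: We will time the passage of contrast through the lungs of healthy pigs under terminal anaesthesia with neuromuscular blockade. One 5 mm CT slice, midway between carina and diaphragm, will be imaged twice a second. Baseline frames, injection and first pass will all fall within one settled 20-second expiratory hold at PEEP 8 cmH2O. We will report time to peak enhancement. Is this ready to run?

Comments: Later kidney damage from contrast is no concern, as the animals won't recover.

A time series from one plane can mislead if its contents are replaced, much as ships' plankton surveys can miss ocean warming, probably through shifting routes. In breathing pigs, lung here can be about 3 HU/mm denser towards the hila, so inspiration brings in denser tissue and masks part of the density fall. Labs differ on this, and within-breath studies should check it.

That replacement requires a breath. Your paralysed animals take none between baseline and peak, so the plane samples the same lung throughout. Run it as drafted.

1. Start the hold and record baseline frames.
2. Inject and image the first pass, then resume ventilation.
3. Subtract baseline density and read off the time to peak.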